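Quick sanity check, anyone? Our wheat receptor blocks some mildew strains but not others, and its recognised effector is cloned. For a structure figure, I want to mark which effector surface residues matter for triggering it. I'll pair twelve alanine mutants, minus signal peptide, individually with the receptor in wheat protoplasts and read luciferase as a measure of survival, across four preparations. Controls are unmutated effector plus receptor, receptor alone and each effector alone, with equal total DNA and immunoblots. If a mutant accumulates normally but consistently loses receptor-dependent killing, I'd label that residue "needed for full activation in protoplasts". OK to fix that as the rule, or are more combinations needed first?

A mutant that leaves luciferase high could have lost its ability to trigger the receptor, but the same reading would come from a protein that never accumulated, a diluted receptor plasmid or an unresponsive batch of protoplasts. The immunoblots address the first, matched DNA inputs the second, and unmutated effector plus receptor the third. One unusually efficient transfection could also look like survival, but it is unlikely to favour the same mutant across four preparations.

The remaining alternative is that an alanine disturbs the fold while leaving the protein abundant. A blot cannot exclude that, and it would matter if the figure called these residues receptor contacts. Your label claims less. A residue that holds the recognised surface in shape is still needed for full activation, and specifying protoplasts avoids any claim about resistance to mildew in a whole plant.

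A mutant that still kills could instead be toxic in itself, or be recognised by another receptor already present in the wheat cells. Either would show up with that effector alone, while receptor alone accounts for any killing that needs no effector. Strong expression could hide a modest defect, and neighbouring residues could compensate for a single substitution. Those are real risks of missing a contributor, but your rule labels only losses and does not declare the other residues irrelevant. Double mutants or further receptor variants might extend the map without changing what a reproducible loss means.

The combinations you have already support the statement you want to put on the structure. Fix the rule as written and run the twelve mutants.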